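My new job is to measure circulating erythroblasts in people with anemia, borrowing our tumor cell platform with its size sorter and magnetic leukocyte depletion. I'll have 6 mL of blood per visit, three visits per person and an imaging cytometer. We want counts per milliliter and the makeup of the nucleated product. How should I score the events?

The tempting rule is identification by elimination: DNA present, leukocyte markers absent. But a class defined by missing labels also collects everything that has lost the membrane carrying those labels. Bare nuclei would pass the sorter, escape the beads and be entered as erythroblasts, pushing my counts up.

On this kind of platform they can be the commonest background object, at roughly three times the erythroblasts. Anemia could change that balance considerably, so I can't apply a correction factor.

Each class therefore needs positive evidence. I'll combine DRAQ5 with glycophorin A, CD45/CD16, CD41 and fluorescent concanavalin A, setting the lectin cutoff on isolated nuclei and intact cells. Erythroblasts must show glycophorin A alone among those four stains. Bare nuclei must show concanavalin A alone, with no cytoplasm in brightfield. If these two, plus leukocytes and megakaryocytes, fall well short of 90%, I'll revisit the staining and thresholds.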